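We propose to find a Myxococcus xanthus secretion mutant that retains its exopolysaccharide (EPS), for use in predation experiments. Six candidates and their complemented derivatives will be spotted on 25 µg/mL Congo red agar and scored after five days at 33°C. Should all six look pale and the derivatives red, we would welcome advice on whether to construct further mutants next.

This screen treats a label applied to living cells as a passive observer, yet labels can alter the trait being scored. MitoTracker Red can make plant mitochondria look elongated, possibly by changing their membrane voltage. Here the stain could restrict growth, leaving little to colour, and you might discard the very strain you need.

Congo red at standard staining strength can inhibit envelope mutants despite normal EPS. Red complemented spots would not exclude this, because resistance returns with the gene. How widespread the effect is remains unknown, so retest the six before building more. Measure plating efficiency with and without dye, and spot separately on 50 µg/mL calcofluor white and 20 µg/mL trypan blue. Keep any candidate that grows and stains like the parent on both.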